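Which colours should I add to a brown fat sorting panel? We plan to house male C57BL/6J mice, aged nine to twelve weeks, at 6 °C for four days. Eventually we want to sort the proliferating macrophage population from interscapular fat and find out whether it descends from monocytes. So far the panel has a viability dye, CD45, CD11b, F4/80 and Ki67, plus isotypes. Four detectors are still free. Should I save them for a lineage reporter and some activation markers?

Spend them on cell identity first. Your sort assumes that the cycling F4/80+ cells are macrophages, and the present panel can't show that.

With your mice and timing, lipid-handling and interferon-responsive macrophages appear, but immune proliferation transcripts are mostly in dendritic cells, both monocyte-derived and conventional type 1. The monocyte-derived ones expand too, and they express Adgre1, the F4/80 gene. They are the likely source of most of a Ki67 rise in your gate, though it isn't established that they have enough surface F4/80 to land in it. You could end up sorting and tracing the wrong cell.

CD11b won't separate them, and neither would MHCII, since macrophages can express both. Isotypes don't flag an antibody that is binding its true target on an unwanted cell. A monocyte reporter alone won't resolve things, as monocytes give rise to dendritic cells as well as macrophages.

Here is how I would proceed.

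1. Anchor the panel with single-cell RNA sequencing of the same tissue. Pick out monocyte-derived dendritic cells (Cd209a), type 1 dendritic cells (high Irf8, Naaa), resident macrophages (Folr2, Mrc1) and lipid-handling macrophages (Trem2, Gpnmb). Plot Adgre1 together with Birc5 and Mki67. The clusters carrying those two proliferation transcripts are the ones to call cycling.

2. Give three free detectors to CD64, MerTK and CD209a. Try CD64+ MerTK+ CD209a− as your macrophage subset, treating it as a starting point to adjust for this tissue.

3. Within every sample, calculate the percentage of Ki67+ cells twice, once for the entire F4/80+ gate and once for that subset. A much lower value in the subset tells you that other cells are pushing up the pooled one.

4. Describe anything run with your existing panel as "F4/80+ myeloid cells", whether it is a count or a Ki67 value, and don't present that cycling as the cause of macrophage expansion.

Keep the fourth detector for the reporter, and set your sort gate around whichever population proves to be cycling.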